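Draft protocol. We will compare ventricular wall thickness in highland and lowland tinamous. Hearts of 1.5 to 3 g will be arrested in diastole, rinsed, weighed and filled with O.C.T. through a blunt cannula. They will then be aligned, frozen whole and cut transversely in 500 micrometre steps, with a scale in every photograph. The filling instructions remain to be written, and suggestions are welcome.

Comments. This procedure solidifies a water-rich material inside a flexible shell. Such material gains volume during freezing, just as the shell is losing its flexibility, so the amount that can be injected may exceed the amount that can safely be frozen.

The shell here is thinnest at the right ventricular free wall. A fill chosen to imitate life could pass inspection and still split it, costing you the measurement. If one population has more fragile walls, the exclusions could also distort the comparison.

Even one predicted stroke volume can cause this rupture, and an end-diastolic estimate is about three times the working amount. Expansion is only the likely explanation, and the best fraction is unknown, but half a stroke volume keeps hearts of this size intact with their cavities visible. I suggest this wording:

1. Calculate stroke volume in millilitres as 0.175 × M^1.05, where M is heart mass in grams.
2. Give each ventricle half, about 0.13 mL for a 1.5 g heart or 0.28 mL for a 3 g heart. Draw back any excess before freezing.
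3. Begin with a few spares, examining the cut faces for right wall splits and escaped medium.
4. If walls tear, lower the fraction. If cavities collapse, look for leakage before raising it.
5. Apply the final fraction to both populations, and exclude any torn specimen.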